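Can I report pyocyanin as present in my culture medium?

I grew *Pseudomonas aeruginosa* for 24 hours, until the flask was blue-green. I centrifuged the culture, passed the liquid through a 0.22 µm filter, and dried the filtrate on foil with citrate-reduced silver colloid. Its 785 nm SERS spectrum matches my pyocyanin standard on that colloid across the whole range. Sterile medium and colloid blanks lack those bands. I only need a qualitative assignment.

Yes, assign the bands to pyocyanin that was in the medium at harvest. Interpretation gets harder when washed bacteria are dried with the silver, because they appear to release their contents. Pigment can then dominate at a growth phase that broth colour would never suggest.

Your sample went through a 0.22 µm filter before it met the colloid, so there were no cells to release anything during drying. You measured the liquid itself. The full match to a standard and the clean blanks are the usual evidence needed, and you can report the assignment as planned.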